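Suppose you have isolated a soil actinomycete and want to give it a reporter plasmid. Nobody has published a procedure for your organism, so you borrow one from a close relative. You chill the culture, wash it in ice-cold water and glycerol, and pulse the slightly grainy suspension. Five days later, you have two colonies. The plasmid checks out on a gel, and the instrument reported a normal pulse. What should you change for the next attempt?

Change the wash temperature before you touch the voltage. Those grains are clumps, which cold washing can encourage even when a relative tolerates it. Buried cells probably meet little DNA and feel an uneven pulse. So leave the culture off ice, wash with room-temperature water and 10% glycerol, and chill only the finished suspension. You may get many more transformants. The evidence is thin, so check by washing half a culture each way, matching density and final chilling, and comparing clumps and colonies. Let dispersion guide your choice.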